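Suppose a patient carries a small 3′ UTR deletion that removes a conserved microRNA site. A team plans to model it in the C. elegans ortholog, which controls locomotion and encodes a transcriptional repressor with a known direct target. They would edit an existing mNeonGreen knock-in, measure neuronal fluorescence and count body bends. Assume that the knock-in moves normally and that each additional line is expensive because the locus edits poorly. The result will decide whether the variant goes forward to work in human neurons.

**1. Would brighter neurons and normal movement justify dropping the variant?**

No. A tag can leave its parent strain looking healthy and still hide the consequences of moderate overexpression. C-terminal GFP does this to worm LIN-28: deleting both microRNA sites raises fluorescence severalfold, but development is visibly retarded only without the tag. The leading explanation is a less effective protein, with a shortage in critical cells or stages the less likely one. This team's fusion could have a similar blind spot, which would make them discard a variant that matters.

**2. What should they check first, and what follows from each result?**

Because lines are expensive, they should begin by measuring the direct target in the unedited knock-in and in untagged worms, at the same stage and temperature. For a repressor, a higher target level points to lost activity.

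If the target shifts, even by less than twofold, they should make the identical deletion in both backgrounds. If it holds steady, they can edit the knock-in first. Should that mutant move normally, they need the untagged edit after all. Should it move abnormally, they have grounds to pursue the variant, although the defect's severity still refers to tagged animals.

**3. With both mutants in hand, how should they decide?**

They should divide tagged mutant fluorescence by tagged parent fluorescence in the same neurons at the same stage, and use RT-qPCR to check that the deletion changes mRNA similarly in each background. They should then count body bends blind in all four strains, measuring the protein and its target under matching conditions.

If both mutants share the same clear defect, the knock-in will serve for this assay with alleles at least that strong. If the tagged mutant is less affected, further scoring belongs in untagged worms. If neither is affected, this assay offers no support for the variant, without showing it harmless in people. They should advance the variant if the untagged mutant moves abnormally, however healthy its fluorescent counterpart looks.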